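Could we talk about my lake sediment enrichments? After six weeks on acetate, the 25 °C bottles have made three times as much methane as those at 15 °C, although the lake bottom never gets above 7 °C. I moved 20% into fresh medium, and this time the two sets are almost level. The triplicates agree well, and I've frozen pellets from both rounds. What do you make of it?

My best guess is that the first round mostly measured how quickly the methanogens got started. Communities from cold sediments commonly make methane fastest well above lake temperature, so the early lead at 25 °C is unsurprising. The level second round could mean three things.

1. Most likely, both sets have now used up their acetate. An enriched inoculum shortens the lag, letting the 15 °C bottles catch up before you sample. Expect about one mole of methane per mole of acetate, so 50 mL at 10 mM gives at most about 0.5 mmol, or 12 mL. If both are near your ceiling, you need earlier sampling to see any difference.
2. The 15 °C bottles may have enriched for organisms that do well in the cold. That becomes convincing if their rates match while acetate is still plentiful.
3. The 25 °C bottles may have slowed. Transfer dilutes the sediment's nutrients and organic matter, and these cultures may also have starved beforehand. Low methane with leftover acetate would point here, and earlier transfers or a little sterile sediment should help.

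I'd first compare absolute methane yields from both rounds with the acetate supplied, and measure what remains. Then refeed both sets with 5 to 10 mM acetate and sample two or three times a week, correcting for headspace pressure and temperature.

At the next transfer, split each line between 15 and 25 °C in triplicate, with controls lacking acetate, and compare lag and maximum rate. That separates incubation temperature from enrichment history. Add a 7 °C set if you want to say anything about the lake itself, allowing several months.

Keep the pellets frozen until you have those curves. If the lines behave differently, 16S rRNA or mcrA sequencing will show whether the communities diverged, particularly in Methanosarcina and Methanothrix. Include the original sediment if you have any.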